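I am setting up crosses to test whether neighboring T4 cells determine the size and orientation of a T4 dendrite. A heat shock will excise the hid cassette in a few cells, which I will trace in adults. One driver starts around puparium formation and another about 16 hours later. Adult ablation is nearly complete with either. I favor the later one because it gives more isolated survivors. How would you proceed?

Let loss between 36 and 72 hours decide, since that is when these dendrites grow. Killing and clearing neurons can take days, and your later driver might leave half the neighboring membrane signal as growth ends, masking overgrowth. Treat that amount as provisional until you measure it.

Coexpress membrane GFP and dissect both crosses and their controls at 36, 54 and 72 hours. At matched depths, obtain R = mean GFP / mean neuropil counterstain. Each stage's loss equals 1 − mean R(ablated) / mean R(control). However alike the adults look, take the driver with greater pupal loss, provided layers and inputs stay normal.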